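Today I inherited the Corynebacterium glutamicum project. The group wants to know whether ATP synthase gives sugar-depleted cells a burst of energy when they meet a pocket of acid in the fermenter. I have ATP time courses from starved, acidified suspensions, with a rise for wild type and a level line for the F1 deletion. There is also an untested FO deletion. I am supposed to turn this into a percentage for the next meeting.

What does that level line tell me? Either the rise needs the synthase, or this mutant can barely make ATP at all once starved. If its substrate-level phosphorylation is down too, I would calculate nearly 100 percent regardless of the truth. I don't know whether this species has that problem, and colony counts won't tell me. Feeding the starved cells glucose will.

So I need fresh suspensions of wild type and both deletions, grown and starved alike. I'll split each among acid, mock and 5 mM glucose, normalize ATP to biomass, and correct each change from baseline by the mock's change.

I'll look at sugar before acid. A mutant lagging far behind wild type there is unusable as background. For one that matches, my provisional percentage is 100 × (wild-type acid response − mutant acid response) / wild-type acid response. I mustn't discard the FO strain just because it rises in acid. If it uses glucose normally, that rise belongs on the slide as unexplained. If neither strain passes, I'll bring the traces and no percentage.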